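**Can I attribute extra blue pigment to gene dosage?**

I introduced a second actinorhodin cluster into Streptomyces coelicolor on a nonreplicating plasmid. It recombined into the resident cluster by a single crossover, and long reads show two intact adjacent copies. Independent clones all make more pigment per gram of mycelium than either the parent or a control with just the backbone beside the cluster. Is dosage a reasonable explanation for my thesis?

Yes, it is. That reading becomes doubtful when the second cluster goes somewhere else, such as the ΦC31 site, because it then acquires a different chromosomal context. In that design you would delete the native cluster and test one copy at the new site. Labs report mixed outcomes from such moves, so check your own strain if you ever switch to that approach.

Your crossover placed both copies at the native locus. With no distant site involved, a relocation strain would answer a question your experiment does not raise. You have also controlled for the backbone and allowed for biomass.

Go ahead with the usual analysis. Treat independent clones as your biological replicates, calculate their mean specific production, and divide it by that of the backbone control grown in the same run. Give a confidence interval and show every clone. Confirm that the duplication is still present at harvest, since direct repeats can recombine out. You can then write that tandem duplication increased actinorhodin production, supporting a gene dosage effect.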